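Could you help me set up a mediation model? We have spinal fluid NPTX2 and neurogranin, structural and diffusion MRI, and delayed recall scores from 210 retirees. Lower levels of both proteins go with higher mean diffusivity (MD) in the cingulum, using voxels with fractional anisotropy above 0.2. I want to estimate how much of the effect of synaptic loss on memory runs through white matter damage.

Test the protein-to-MD path first, because your indirect effect depends on it. Enlarged ventricles may dilute proteins while fluid contamination raises MD, even with your threshold or a white matter volume covariate.

Regress ventricular volume on intracranial volume and add the standardized residual to that path, separately for each protein, keeping the same people. Compare coefficients and confidence intervals before and after. If the path holds, proceed with the residual in both mediation equations. If it shrinks markedly, report that it cannot be separated from ventricular enlargement, which may itself reflect real degeneration.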